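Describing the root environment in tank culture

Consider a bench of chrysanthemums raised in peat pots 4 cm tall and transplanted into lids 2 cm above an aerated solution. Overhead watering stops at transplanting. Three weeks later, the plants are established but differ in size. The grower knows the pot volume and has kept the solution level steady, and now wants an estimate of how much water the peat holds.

The estimate depends chiefly on how each plant's roots cross the gap. Three or more wet roots lying together can form a wick. Capillary rise in a fully wettable channel is roughly h = 15/r, with both quantities in millimetres, so a radius of 0.5 mm lifts water 30 mm. Connected peat approaches a suction of 0.1 kPa per centimetre above the solution, or only 0.6 kPa at the top of these pots. If supply matches losses, it nears saturation.

An air gap thus does not ensure dryness. Expect about 70% water by volume or more with a bundle, and possibly under 30% before roots cross. These figures are provisional, and some pots may never connect.

Without moving the plants, classify their roots as not reaching the solution, separate, or bundled. Sample every class, ideally both early and after establishment, and calculate percent water as 100 × grams lost on oven drying / pot volume in cubic centimetres. Report each class's share, moisture and plant weight, since very wet peat holds little air.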